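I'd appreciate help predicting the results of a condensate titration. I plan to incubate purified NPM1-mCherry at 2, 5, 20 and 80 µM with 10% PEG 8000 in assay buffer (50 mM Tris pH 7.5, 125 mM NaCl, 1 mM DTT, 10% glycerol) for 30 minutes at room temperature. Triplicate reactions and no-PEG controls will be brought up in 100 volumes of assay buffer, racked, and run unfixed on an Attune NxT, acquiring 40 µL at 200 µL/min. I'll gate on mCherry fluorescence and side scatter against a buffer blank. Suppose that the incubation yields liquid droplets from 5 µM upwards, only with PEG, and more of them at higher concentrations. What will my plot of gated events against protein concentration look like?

Liquid NPM1 droplets are reversible, persisting only while protein and crowder concentrations keep the mixture above its phase boundary. Adding 100 volumes of PEG-free buffer lowers PEG to about 0.1% and protein to about 0.02–0.8 µM. Even your highest sample ends up below the 2 µM that failed to form droplets in full PEG. Micron-sized liquid droplets should then dissolve within roughly seconds to a minute or so, while the tubes sit in the rack.

Your plot will therefore be essentially flat, near the buffer blank and no-PEG controls. Dissolved NPM1-mCherry may raise background fluorescence, but won't give discrete scattering events. Any few extra counts at 80 µM would probably be aggregates or gelled remnants. Shear and focusing fluid inside the Attune hardly matter, because the droplets are lost before they get there.

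To recover the rise from 5 µM, run the reactions undiluted at a low flow rate, or fix them before dilution and confirm by microscopy that the fixed droplets survive it.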